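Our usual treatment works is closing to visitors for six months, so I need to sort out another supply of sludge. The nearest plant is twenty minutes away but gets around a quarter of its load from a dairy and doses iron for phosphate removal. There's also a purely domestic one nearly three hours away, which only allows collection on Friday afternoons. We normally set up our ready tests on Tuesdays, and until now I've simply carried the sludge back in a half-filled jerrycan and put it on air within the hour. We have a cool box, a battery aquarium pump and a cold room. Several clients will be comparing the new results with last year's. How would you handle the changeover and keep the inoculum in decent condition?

I'd use the nearby plant, provided it performs well in a comparison before your usual works closes. It is still predominantly domestic, iron dosing is common, and you keep your routine.

- Run old and new sludge side by side, twice if possible, with blanks, benzoate and a slower material you have past results for. Benzoate alone will hide most differences.
- Collect from the end of the aeration tank, away from the dosing point, in your half-filled jerrycan, and aerate on arrival.
- Sieve, wash in mineral medium and dose at your usual solids concentration. Measure volatile solids too, since iron means less biomass per gram.
- If the dairy load raises your blanks, aerate unfed for five to seven days at test temperature, bearing in mind that this can reduce activity.

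If it compares poorly, switch to the domestic plant. Bring that sludge back in the cool box with the battery pump running and the lid vented, then aerate it unfed at about 20 °C until Tuesday. I'd keep the cold room for holding it overnight, and wouldn't try to make old sludge last six months.

Whichever you choose, keep the source and handling constant, tell clients beforehand and share the comparison. For borderline products, offer to rerun last year's sample alongside the new one.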